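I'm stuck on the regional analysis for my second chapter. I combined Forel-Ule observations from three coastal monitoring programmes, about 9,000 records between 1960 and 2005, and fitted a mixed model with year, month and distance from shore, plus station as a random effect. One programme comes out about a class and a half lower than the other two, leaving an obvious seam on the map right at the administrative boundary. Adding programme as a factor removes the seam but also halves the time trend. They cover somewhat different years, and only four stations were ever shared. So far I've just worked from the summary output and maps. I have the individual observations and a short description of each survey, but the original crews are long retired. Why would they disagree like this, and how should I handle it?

My best bet is a difference in observing method. Reading colour over a Secchi disc at half its disappearance depth gives a different result from reading the water alone, and differently prepared or faded comparator liquids also produce offsets. The low programme may also have carried only the Forel set (1-11) without the Ule set (12-21), forcing brown water to 11 or less. Next comes sampling: one programme may have covered different years, or clearer water than distance from shore captures. A real difference is least likely, unless the boundary follows a river plume or front.

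Start by plotting the raw readings against date at the four shared stations, coloured by programme. A gap of about 1.5 classes in matching years and seasons points to method. If they agree, suspect sampling or geography, and add depth, salinity or distance from river mouths. Nearby stations across the boundary can supplement the comparison. If you have Secchi depths, plot colour against log Secchi by programme, since an offset at equal transparency also suggests method. Then check the survey descriptions, and any archived field manuals, for disc use and scale type.

Also count classes by programme and year. If one almost never reaches 12 in turbid water (Secchi roughly 2 m or less) where the others often do, it was probably capped, even if nothing is documented. Exclude its affected years whole and refit, since a programme term cannot correct a ceiling.

Keep programme as a fixed effect. Without it, a change in who was observing can masquerade as change over time, so the adjusted trend is the more defensible one. Check it by splitting year into each station's mean year and the deviation from that mean, treating shared stations as separate series for each programme. The deviation coefficient estimates change within stations and is immune to constant offsets. Also fit each programme separately, over all its years and over any common period. Similar slopes support pooling, while different ones may mean a curved trend, so try a smooth for year.

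If the overlap is too thin to establish the offset, present separate trends and map anomalies within each programme. You can still say how colour changed without claiming which region is browner. In the chapter, show the trend with and without adjustment and any exclusions, and drop each shared station in turn to show whether one drives the offset.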